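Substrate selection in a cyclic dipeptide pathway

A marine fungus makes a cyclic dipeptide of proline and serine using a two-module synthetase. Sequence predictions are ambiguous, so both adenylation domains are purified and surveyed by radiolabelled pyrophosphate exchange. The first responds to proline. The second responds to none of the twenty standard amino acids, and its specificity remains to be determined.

The customary response is to rebuild the second construct, but this assumes that every active domain exchanges. One whose adenylation is effectively irreversible will not. This explanation rests on sparse evidence, though an overnight experiment can show whether the protein works.

Hydroxylamine intercepts the adenylate, making reversal unnecessary. Assay all twenty amino acids again, each at 5 mM, in 75 mM Tris with 15 mM MgCl₂, 10 mM ATP, 150 mM hydroxylamine and 10 µM enzyme. Allow 16 hours at pH 8 and 30 °C. Develop with an equal volume of iron reagent (10% ferric chloride hexahydrate, 3.3% trichloroacetic acid, 0.7 M HCl), centrifuge and record absorbance at 540 nm. After correction for enzyme-free blanks, the highest signal well above the substrate-free control gives a tentative assignment.

Confirmation comes from the intact mass of a construct bearing its phosphopantetheinylated carrier. Serine, for example, would add 87.08 Da. Multiples of that value can reflect repeated attachment, and lowering serine and ATP to about two equivalents should uncover the singly loaded form.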